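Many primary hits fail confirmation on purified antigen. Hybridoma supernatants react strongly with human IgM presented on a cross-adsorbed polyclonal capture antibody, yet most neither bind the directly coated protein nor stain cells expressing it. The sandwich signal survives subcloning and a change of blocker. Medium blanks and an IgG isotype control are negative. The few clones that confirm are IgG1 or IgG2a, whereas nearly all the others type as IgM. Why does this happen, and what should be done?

Most likely, the capture antibody is binding the hybridomas' own mouse IgM, which the anti-mouse conjugate then detects regardless of specificity. Mouse Ig adsorbents are mostly IgG, so antibodies to shared mu chain epitopes may remain, and an IgG control cannot reveal this.

Run the supernatants on capture-coated wells with and without human IgM, and on blocked, uncoated wells. Include an irrelevant mouse IgM. Signal requiring only the coat supports cross-capture, especially if the control reproduces it, while signal on uncoated wells indicates sticky, polyreactive IgM. Keep the antigen-dependent IgG clones.

For future screens, add a parallel plate with an Fc gamma-specific anti-mouse IgG conjugate, since H+L reagents detect IgM through its light chains. Protein G-HRP also ignores IgM, but may miss weak IgG hits and needs an F(ab')2 coat because it binds intact capture IgG. Check that irrelevant mouse IgM now reads at background.

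If you want IgM clones too, remember that genuine binders are also cross-captured. Use a capture antibody verified not to bind mouse IgM, or screen on directly coated antigen, with an antigen-free counterscreen either way.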